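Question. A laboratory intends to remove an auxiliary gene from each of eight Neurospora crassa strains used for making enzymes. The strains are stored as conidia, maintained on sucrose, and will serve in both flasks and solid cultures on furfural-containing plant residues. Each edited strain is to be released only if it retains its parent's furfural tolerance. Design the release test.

Model answer. The test must support a claim that nothing has been lost, across more than one way of growing. Such a claim is only as broad as the conditions examined, because equality in one setting leaves differences elsewhere unmeasured.

An overnight optical density comparison would be convenient, but could approve a strain that later struggles on solid material. Deleting a Neurospora gene can cause clear furfural sensitivity on agar without altering microplate growth. The cause and frequency are unknown, and agar is not guaranteed to detect everything either.

I would compare every edited strain with its parent in both formats, in three independent replicates. After calibration, I would use an untreated control, a moderate dose and a strong one, probably 30 and 60 mM. Germination would be counted at four and six hours, and liquid lag and endpoint inhibition recorded over 20 hours. Colony radii would be followed for several days, with delay and subsequent extension rate scored separately.

A strain passes only if its response to furfural stays within parental variation on every measure in both formats, followed by a check on the intended residue.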